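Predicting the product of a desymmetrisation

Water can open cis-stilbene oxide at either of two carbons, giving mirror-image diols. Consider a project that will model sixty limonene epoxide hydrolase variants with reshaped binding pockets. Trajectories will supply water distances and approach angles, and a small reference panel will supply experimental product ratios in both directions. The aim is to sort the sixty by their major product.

Counting near-attack geometries missorts about half of such variants, regardless of extra sampling.

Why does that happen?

The cause is unresolved. Selectivity may emerge only at the transition state, which these simulations never visit, or the force field may position the aromatic substrate wrongly.

Accept counts only if they reproduce both panel preferences and surpass guessing the more frequent one. DFT transition-state comparison, a sparsely tested alternative, needs the same validation and supplies only a direction for experimental confirmation. When counts fail, sort the variants by measured enantiomeric excess.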